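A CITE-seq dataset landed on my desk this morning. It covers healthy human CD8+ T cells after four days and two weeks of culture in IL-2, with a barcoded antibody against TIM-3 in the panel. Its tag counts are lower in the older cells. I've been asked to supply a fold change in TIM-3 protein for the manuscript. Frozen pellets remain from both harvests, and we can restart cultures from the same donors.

The barcoded antibodies went on while the membranes were intact, so these counts describe only exposed TIM-3. That matters at two weeks in IL-2, when effectors may house much of the protein internally. I could report a loss when the cells have actually gained it.

I'll label the existing result as surface TIM-3 and put a total measurement beside it. The quickest route is to immunoblot whole-cell lysates of the pellets, loading equal cell numbers and staying within the linear range. For each donor, I'll divide late by early for the background-corrected tag signal, then do the same for the bands. Fewer tags with stronger bands would point to a growing internal pool. Rising HAVCR2 transcripts would support that reading, although RNA cannot stand in for protein.

This behavior has little evidence behind it so far, so I shouldn't presume our cells share it. Confocal images of fresh cultures, fixed and permeabilized, can show where the protein sits. The manuscript will get both fold changes, each named for what it measures.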